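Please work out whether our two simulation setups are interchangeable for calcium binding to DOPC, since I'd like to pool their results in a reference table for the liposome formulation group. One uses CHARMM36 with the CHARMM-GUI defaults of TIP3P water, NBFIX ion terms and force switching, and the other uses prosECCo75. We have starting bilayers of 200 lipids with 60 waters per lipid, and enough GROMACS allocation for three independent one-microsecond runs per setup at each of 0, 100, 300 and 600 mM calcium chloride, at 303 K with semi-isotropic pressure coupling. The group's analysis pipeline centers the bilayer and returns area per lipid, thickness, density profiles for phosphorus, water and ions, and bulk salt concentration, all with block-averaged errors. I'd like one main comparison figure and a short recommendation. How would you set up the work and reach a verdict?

Pooling requires that these setups bind similar amounts of calcium in a similar way. Both correct overbinding, but NBFIX adjusts particular pair interactions while prosECCo75 scales charges, so I have no reason to take agreement for granted.

The boxes hold 12,000 waters, which means only about 22 calcium ions at 100 mM. Adsorption could deplete the solution differently in each setup, but the pipeline reports bulk concentration, so I can compare on that axis. Slow exchange worries me less with these weakened interactions, and three independent microsecond runs should expose serious sampling trouble. The salt-free runs take care of baseline differences in area and thickness.

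My larger doubt is whether a real binding difference would reach any of the pipeline's outputs. Area and thickness respond only indirectly, and a density profile gives an ion's depth without saying what it touches. Calcium attached to a phosphate oxygen and fully hydrated calcium beside that phosphate can sit at the same height. The two corrections could plausibly shift exactly that balance, leaving me with overlapping curves and a false verdict of equivalence. I can't predict the size of the difference, but the trajectories will contain it at no extra simulation cost.

I'll run all 24 simulations with each model's intended settings and add one analysis, counting calcium contacts with phosphate and carbonyl oxygens and separating direct from water-mediated binding at the radial distribution minima. The main figure will show both populations per lipid against measured bulk concentration, with uncertainty across replicates. I'll recommend pooling only if the confidence intervals for the differences lie within a tolerance fixed beforehand, provisionally 20%, and the salt-induced structural changes also agree. Otherwise, the table will list the setups separately and say whether they differ or the comparison is unresolved.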